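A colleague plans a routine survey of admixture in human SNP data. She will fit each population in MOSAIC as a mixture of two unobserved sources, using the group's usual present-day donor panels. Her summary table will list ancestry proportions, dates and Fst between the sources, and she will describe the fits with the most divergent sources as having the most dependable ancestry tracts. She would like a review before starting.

In MOSAIC fits to real human populations, the divergence between inferred sources is essentially uncorrelated with expected local ancestry accuracy. Her table therefore cannot support the description she intends. Rst, which captures how differently the donor panels relate to the two sources, does better, although it accounts for only about a tenth of the variance in expected accuracy. My main request is that she add both Rst and expected accuracy and read them together.

She should first assemble partial genomes for sources a and b by placing each segment with its most probable ancestry. Populations with almost no minor ancestry should be set aside, since their Fst estimates break down. She can then estimate Fst between the sources, and from each source to every panel, with the Weir–Cockerham estimator. This should use the counts available at each site, with numerators and denominators summed separately before division.

Writing F for Fst, she obtains Rst by averaging over panels p:

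[F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Expected accuracy comes from the haploid ancestry probabilities X at G positions, averaged over ancestries:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

Her legend should say that this follows true accuracy but overstates it, by a margin that changes with Rst.

No cutoff for Rst has been established, so I would follow up the lowest values in her survey. For each, she should look for a single panel closest to both sources, compare the date with GLOBETROTTER's, and consider fewer sources. She should also simulate the fitted event with its sources withheld, to see whether poorer donors pull Rst and true accuracy down together. If that points to the panels, closer donors are the first remedy to try.

I recommend going ahead, with the ranking by Fst replaced by a joint reading of Rst and E[r²].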